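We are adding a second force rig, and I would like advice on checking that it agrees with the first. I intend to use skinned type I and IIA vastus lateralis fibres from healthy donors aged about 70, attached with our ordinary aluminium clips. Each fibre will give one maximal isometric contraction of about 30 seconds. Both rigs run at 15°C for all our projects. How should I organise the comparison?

Use your ordinary clips and activation routine. Human IIA fibres can deteriorate when activated warm, which is why brief isometric work at 37°C calls for glutaraldehyde-fixed ends, a cool first contraction and tiny length changes. Your fibres stay at 15°C, and your question concerns readings at 15°C, so neither warm deterioration nor extrapolation to the body comes into it.

Calibrate both force transducers against the same weights and both microscopes against the same stage micrometer. Split each donor's fibres at random between the rigs, sharing one batch of solutions and balancing operators across instruments. Set your usual sarcomere length, measure the fibre's dimensions, and activate to a plateau. Subtract resting force and divide by cross-sectional area to obtain active tension, then type the fibre by SDS-PAGE.

Fit tension with rig and fibre type as fixed effects and donor as a random effect. Run the comparison at 15°C as planned, and report the difference between rigs with its confidence interval.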